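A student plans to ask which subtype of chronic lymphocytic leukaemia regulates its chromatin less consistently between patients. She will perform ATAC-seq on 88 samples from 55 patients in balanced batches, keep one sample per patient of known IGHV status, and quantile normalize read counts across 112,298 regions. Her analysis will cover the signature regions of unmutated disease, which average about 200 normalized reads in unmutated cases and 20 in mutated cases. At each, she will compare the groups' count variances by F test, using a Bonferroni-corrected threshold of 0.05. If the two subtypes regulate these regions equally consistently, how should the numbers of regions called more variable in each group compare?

The F test was built for normally distributed measurements whose spread is independent of their mean, so I need to ask whether read counts behave that way. They don't. Sampling alone gives a variance near the mean, and biological variation adds a term that grows with the mean squared.

Suppose both subtypes vary by the same 30% between patients. I get a variance of roughly 200 + 3,600 = 3,800 in unmutated cases and 20 + 36 = 56 in mutated cases, a ratio near 70. Even pure counting noise gives about 10. With around 25 patients per group, Bonferroni correction demands a ratio of roughly 5 to 8, depending on the number of regions. Quantile normalization won't help, because it matches whole-sample distributions and leaves this mean-variance relationship intact.

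So I expect a very lopsided result despite equal consistency: most, probably nearly all, regions will be called more variable in unmutated disease, and essentially none in mutated disease. She should instead estimate negative binomial dispersions separately for each subtype from raw counts with normalization offsets, comparing them against regions of similar mean accessibility. Simply taking logs could reverse the bias, since low counts are proportionally noisier.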